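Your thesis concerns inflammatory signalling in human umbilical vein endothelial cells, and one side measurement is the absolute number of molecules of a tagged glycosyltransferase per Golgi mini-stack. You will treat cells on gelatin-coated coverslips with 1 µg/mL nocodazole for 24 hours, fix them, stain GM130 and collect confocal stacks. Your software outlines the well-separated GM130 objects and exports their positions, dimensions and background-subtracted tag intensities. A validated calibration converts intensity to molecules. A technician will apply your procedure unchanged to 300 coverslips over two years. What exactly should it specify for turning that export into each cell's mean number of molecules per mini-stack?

The required quantity has molecules in its numerator and mini-stacks in its denominator. The calibration settles the numerator, since it is validated and background has already been subtracted. Gelatin affects attachment and diffuse background, neither of which needs a further correction. A day in nocodazole arrests some cells in mitosis and may alter enzyme abundance, but rounded cells are readily recognized, and the result is understood to describe treated cells.

The denominator depends on what nocodazole and GM130 actually deliver. Removing microtubules disperses the ribbon, but need not break every lateral connection between stacks. Laboratories report mixed results on whether pairs persist. GM130 marks the cis face and also participates in tethering, so a continuous outline does not establish that only one stack lies beneath it. Selecting well-separated objects removes crowding between outlines while leaving any pairing within them untouched.

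Scale determines whether this matters. A mini-stack is roughly half a micrometre across, only about twice the lateral confocal resolution, so two joined stacks could appear as one elongated spot about a micrometre long. If half the objects were pairs, the simple mean would be 50% too high, and if all were pairs it would double. Three hundred coverslips would only make that error more precise.

Tag brightness cannot supply the stack count, because it is the quantity being measured. Nor can the commonest object size be assumed to represent one stack, since pairs might predominate. Lateral length is usable, provided its boundaries are tied to independently resolved stacks. Axial dimensions are too blurred to help.

Specify, for each interphase cell, total calibrated molecules divided by the total estimated mini-stacks in those same objects. Assign each object one, two or more stacks from its lateral length. Fix the length boundaries once, before routine work, using matched confocal and super-resolution images of identically treated cells. Hidden pairing is unproven in these samples, but likely enough that one object should not automatically count as one mini-stack.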